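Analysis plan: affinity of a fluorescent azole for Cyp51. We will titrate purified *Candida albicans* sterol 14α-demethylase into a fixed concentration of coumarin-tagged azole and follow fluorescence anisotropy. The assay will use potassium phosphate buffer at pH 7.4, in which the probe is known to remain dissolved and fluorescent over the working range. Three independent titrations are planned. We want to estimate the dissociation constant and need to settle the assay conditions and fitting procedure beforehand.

The defined buffer is appropriate. Buffer becomes a problem when this kind of probe must accumulate in live yeast: at 1 µM, susceptible *C. albicans* stays dark in PBS, with or without glucose, and is therefore loaded in the rich medium YPAD. Our enzyme is purified, so the probe has no cell to enter, and it remains soluble and fluorescent in the assay solution. Rich medium would only add background fluorescence and undefined components.

We will hold temperature and solvent concentration constant and read each point after equilibration. Matching enzyme-only blanks will be subtracted from both polarized intensities before anisotropy is calculated. Probe alone will define the free state, and displacement by an unlabeled azole will test specificity.

If binding changes total fluorescence, we will correct the bound fraction accordingly. We will fit a quadratic one-site model to allow for ligand depletion and report the dissociation constant with its spread across titrations, or an upper bound if binding is too tight to resolve. All three titrations will proceed in phosphate buffer as planned.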